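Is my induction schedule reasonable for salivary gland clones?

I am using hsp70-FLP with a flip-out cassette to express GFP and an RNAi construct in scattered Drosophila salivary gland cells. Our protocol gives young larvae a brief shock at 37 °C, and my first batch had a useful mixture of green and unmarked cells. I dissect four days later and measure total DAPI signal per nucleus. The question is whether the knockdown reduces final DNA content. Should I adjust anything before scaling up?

Keep your 37 °C shock, at the duration that already gives you a good mosaic.

The time to worry about that temperature is when you need gland cells to do something in step shortly after heating. With hsp70-CycE, for instance, it produces a delayed, staggered start to S phase, probably because transcription recovers sooner in some cells than in others. People studying initiation therefore use 35 °C for 30 minutes on larvae nearing pupation.

Your measurement comes four days after induction. FLP only has to excise the cassette, and that change is permanent. The temporary disturbance of transcription will be long over, and your readout does not require cells to share a position in S phase. Cooling the bath would most likely just give you fewer clones.

Collect larvae within a narrow age range, shock every batch identically, and dissect at a consistent stage. Compare background-corrected DAPI totals in green nuclei with those of unmarked neighbors in the same gland. Include clones without the RNAi construct, and treat each animal as a replicate.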